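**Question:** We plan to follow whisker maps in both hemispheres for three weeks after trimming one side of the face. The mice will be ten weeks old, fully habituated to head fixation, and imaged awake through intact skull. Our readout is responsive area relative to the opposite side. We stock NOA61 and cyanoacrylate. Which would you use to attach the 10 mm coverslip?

**Best answer:** Struggling is the usual worry in awake mapping, but your habituation should take care of most of that.

The choice turns on the fact that you will measure through a liquid that has hardened in place. When such a layer sets by itself, the time for repairs runs out whether or not you have finished, and flaws that develop during drying arrive too late to fix.

Cyanoacrylate can leave permanent blind patches in this way. One lying over the deprived barrel field would subtract from its responsive area, and you could credit trimming with the shrinkage.

Use NOA61, which remains liquid until you give it UV. Put a little in the center of clean, dry skull, lower the coverslip, and fill from the edges. Remove every bubble under magnification, then shield the eyes and cure. Two to five minutes at 310–330 nm is a starting point to test on a spare drop. Skip pretreatment, since EDTA adds no measurable vessel visibility and urea/detergent clearing usually deteriorates within weeks. Results differ among labs, so measure the obscured fraction of each window on surgery day and weekly.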